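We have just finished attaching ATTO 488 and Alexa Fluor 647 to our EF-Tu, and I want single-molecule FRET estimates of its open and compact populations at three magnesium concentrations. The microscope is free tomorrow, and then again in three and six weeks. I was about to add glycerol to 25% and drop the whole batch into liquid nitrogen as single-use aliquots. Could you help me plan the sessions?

Keep tomorrow's portion unfrozen, on ice and dark, and label small new batches just before the later sessions. Even with that glycerol, freezing and thawing can unpredictably create a population at efficiencies of 0.9–1, which you could mistake for magnesium-induced compaction. Freeze only backups. Tomorrow, record replicate GDP references after two hours of incubation at 37 °C. Test every backup you thaw under identical conditions, counting doubly labeled molecules above 0.9. If their fraction rises beyond the variation among your fresh replicates, label new protein.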